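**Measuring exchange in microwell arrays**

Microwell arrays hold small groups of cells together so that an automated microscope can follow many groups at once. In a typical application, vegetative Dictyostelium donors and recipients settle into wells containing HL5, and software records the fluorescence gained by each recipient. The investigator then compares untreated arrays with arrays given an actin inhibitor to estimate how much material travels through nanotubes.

A quick subtraction using latrunculin could wrongly suggest that nanotubes carry nothing. In this organism, tubes form in 5 µM latrunculin A and rise approximately 25-fold in 10 µM latrunculin B, possibly supported by microtubules. Treat the reference array with 50 µM cytochalasin D. Because evidence remains limited, verify in live z-stacks that latrunculin B produces tubes and that cytochalasin D suppresses them, both alone and in combination. Then subtract the reference signal from that of a solvent-matched array. The remainder measures cytochalasin-sensitive transfer, and establishing its route requires seeing cargo traverse tubes.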